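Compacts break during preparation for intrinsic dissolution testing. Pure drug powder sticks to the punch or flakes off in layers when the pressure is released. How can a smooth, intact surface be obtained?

Start with lower pressure, slow release and a clean, polished pressing surface. Flaking usually comes from elastic recovery or trapped air, and pressing harder often worsens it.

1. For an 8 mm die, try 100 to 200 mg of powder. Precompress lightly to expel air, then hold at about 50 to 100 MPa (2.5 to 5 kN) for one to two minutes.
2. Release over 30 to 60 seconds and leave the compact in the die for testing. Reduce the force if layers appear, and increase it if the surface is powdery.
3. If it sticks, cover the punch and base plate with thin PTFE film or smooth aluminium foil, then peel this away gently. Dry damp powder, provided that will not dehydrate a hydrate.
4. If it still breaks, gently grind coarse or needle-shaped crystals and extend the hold to five or ten minutes.

For stubborn powders, press a drug layer onto a backing of microcrystalline cellulose, sealed from the medium. A few percent of binder is a last resort because it can change the rate, and magnesium stearate should stay off the test face.

Blow away loose particles and inspect for cracks under angled light. Check a spare compact by Raman or X-ray diffraction, since grinding and compression can change the solid form.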